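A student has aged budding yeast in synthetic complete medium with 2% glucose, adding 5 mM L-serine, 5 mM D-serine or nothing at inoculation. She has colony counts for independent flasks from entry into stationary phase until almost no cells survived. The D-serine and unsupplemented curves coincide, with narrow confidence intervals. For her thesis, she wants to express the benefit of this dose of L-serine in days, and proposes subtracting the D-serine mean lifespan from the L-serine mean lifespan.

Begin with what a plate measures. Its colony count, corrected for dilution and plated volume, estimates the concentration N(t) of cells still able to divide. Setting time zero at the first stationary-phase sample gives the surviving fraction S(t) = N(t)/N(0).

Each cell contributes to this curve for as long as it lives, so the area underneath is the mean lifespan. Between consecutive samples, that area is approximately (t₂ − t₁) × [S(t₁) + S(t₂)]/2. Sum these pieces for each flask, then average the flasks within each treatment.

Call the untreated mean U. If L-serine adds a days and D-serine adds b days, the other means are L = U + a and D = U + b. It follows that:

L − U = a

D − U = b

L − D = a − b

The proposed subtraction therefore equals the total benefit whenever b is negligible.

That condition can fail at 10–30 mM, where D-serine can prolong survival, though less than L-serine does. Then b is positive and L − D is too small. Neither failure to replace the nutrient nor an unchanged medium pH would establish that b is zero, because b is defined by survival.

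Here the dose is 5 mM, where D-serine is expected to have no effect, and her own untreated curve confirms this for her strain and medium. Thus b ≈ 0 and L − D ≈ a. Her subtraction is right.

To finish, she takes the standard deviation s of the flask lifespans and the number of flasks n in each group. The standard error of the difference is √(s_L²/n_L + s_D²/n_D). Multiplying by the appropriate Welch t value gives the half-width of the 95% confidence interval. She can report L − D, with that interval, as the days gained from 5 mM L-serine.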